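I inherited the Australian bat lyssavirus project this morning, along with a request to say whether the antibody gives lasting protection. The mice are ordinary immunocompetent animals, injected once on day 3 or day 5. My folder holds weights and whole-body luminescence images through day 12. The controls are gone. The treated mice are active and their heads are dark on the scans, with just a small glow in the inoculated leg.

That glow suggests virus is still replicating, so the dose may only have bought time. Normal immunity, dark heads and outlasting controls cannot assure me otherwise. I will scan leg, spine and brain through the second and third weeks after dosing, when rebound can occur, and keep going. Most importantly, I need cages for months, because mice can die beyond the second month of infection. I expect day 3 to beat day 5, but labs disagree on timing and relapse, so I will check each group's final survival separately.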